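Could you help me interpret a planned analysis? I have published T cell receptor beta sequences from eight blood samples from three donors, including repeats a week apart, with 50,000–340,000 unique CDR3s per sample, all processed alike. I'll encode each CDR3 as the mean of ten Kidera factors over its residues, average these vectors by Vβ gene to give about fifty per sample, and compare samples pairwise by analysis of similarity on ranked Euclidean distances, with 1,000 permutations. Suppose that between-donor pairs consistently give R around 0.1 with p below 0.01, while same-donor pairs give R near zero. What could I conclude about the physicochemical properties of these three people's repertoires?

The first few residues of each CDR3 are encoded by its Vβ gene, so each of your fifty averages will carry a gene-specific signature. Could grouping this way manufacture a donor difference? It would have to act differently in different people, yet each sample contributes essentially the same genes, with one vector per gene however heavily it is used. The shared signatures mainly spread the points within each sample, which tends to reduce R. If donors differ in which CDR3s accompany a given Vβ, that is a real repertoire difference. The repeats also go through the same averaging and give R near zero, so the procedure is not separating samples by itself.

You could conclude that these three people have small, reproducible differences in the average physicochemical composition of their CDR3β sequences, and that the differences between people exceed any that this method detects within a person over a week.

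An R of 0.1 means that between-sample distances rank only slightly above within-sample distances, so the sets of Vβ averages overlap extensively. The low p values support that separation without making it large. I would describe the repertoires as broadly similar, with a subtle individual signature that is stable over the sampled interval. The result applies to these three donors and to mean residue properties, leaving open whether genetics or immune history produced the signature and whether it affects antigen recognition.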